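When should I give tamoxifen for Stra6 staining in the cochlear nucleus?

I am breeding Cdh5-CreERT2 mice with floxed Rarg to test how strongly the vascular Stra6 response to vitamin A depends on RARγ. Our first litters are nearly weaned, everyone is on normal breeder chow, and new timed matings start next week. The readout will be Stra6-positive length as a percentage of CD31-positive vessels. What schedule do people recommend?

Give it before vitamin A has switched Stra6 on, which means using your next pregnancies. Chow-reared pups already express Stra6, and staining can persist for weeks after deletion, looking like receptor independence. Their liver stores may also defeat late depletion. Use them to examine maintenance, with tamoxifen at weaning and collection at ten weeks.

For the new litters, feed a vitamin A-free diet from embryonic day 14 through nursing and weaning, and monitor growth. At four weeks, give knockouts and Cre-negative siblings 2 mg tamoxifen intraperitoneally on each of three consecutive days. At five weeks, change to matched food containing 14,000 IU/kg vitamin A. Perfuse a week later, preserving the brainstem.

Score strong and weak staining separately in the posterior ventral cochlear nucleus. Keep some mice of each genotype depleted as baselines, and compute 1 − (knockout gain over baseline / control gain over baseline).

The timing rests on limited staining evidence, so check that baselines are low, that refed controls reach normally fed levels, and that deletion worked.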